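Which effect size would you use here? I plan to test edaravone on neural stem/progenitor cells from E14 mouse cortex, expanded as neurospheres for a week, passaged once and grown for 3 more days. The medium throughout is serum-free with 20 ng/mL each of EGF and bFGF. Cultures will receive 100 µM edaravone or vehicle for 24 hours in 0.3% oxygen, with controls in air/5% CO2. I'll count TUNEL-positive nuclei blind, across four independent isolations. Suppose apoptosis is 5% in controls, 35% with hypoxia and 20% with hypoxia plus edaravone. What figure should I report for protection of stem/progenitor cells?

The first thing to trace is which cells end up in your denominator. E14 cortex contains young neurons as well as progenitors, and TUNEL doesn't distinguish them. However, ten days in serum-free EGF and bFGF, including a passage, strongly favours dividing stem/progenitor cells, and three-day-old secondary spheres have had little time to differentiate. For other cells to explain the whole rescue, they would have to make up at least 15% of the culture and nearly all be both killed by hypoxia and saved by edaravone. That is unlikely, especially with the growth factors present throughout. Nestin or Sox2 staining would document the composition, though your claim should cover the mixed stem/progenitor population and not true stem cells alone.

Next, dying cells can be shed from spheres and lost during collection or washing, while survivors can divide and dilute the positive fraction. To turn 35% into 20% by dilution alone, edaravone would have to increase total cell number by 75% relative to vehicle in one day of severe hypoxia, which is implausible. Selective loss would need to remove over half the positive cells in the treated arm alone. Identical handling gives no reason to expect that, and collecting floating cells along with the spheres will limit losses in both arms.

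I would report that edaravone reduced hypoxia-induced apoptosis by 50%, since the excess over control fell from 30 to 15 percentage points: (35 − 20)/(35 − 5). Give the raw values of 5%, 35% and 20% TUNEL-positive nuclei alongside it, with the absolute reduction of 15 percentage points and a confidence interval based on the four isolations. The alternative figure of 43% is the reduction in total apoptosis, including baseline, so state that your 50% refers to the hypoxia-induced increase at 24 hours.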